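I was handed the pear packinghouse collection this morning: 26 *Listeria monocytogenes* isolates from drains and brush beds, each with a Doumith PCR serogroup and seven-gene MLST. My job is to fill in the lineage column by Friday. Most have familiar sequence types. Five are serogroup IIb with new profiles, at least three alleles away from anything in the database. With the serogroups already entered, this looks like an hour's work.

Those five need more thought. IIb usually means lineage I, but some lineage III strains also carry its marker, ORF2819, and lineage III can be common in packinghouses. Repeating the PCR would only find the same gene again.

I'll concatenate their seven MLST sequences, align them with references from all four lineages, and build a neighbor-joining tree. Each gets the lineage it clearly clusters with, and weak support means sequencing the genome. Novelty doesn't prove lineage III either, so for now I'm entering "lineage unconfirmed (I or III possible)."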